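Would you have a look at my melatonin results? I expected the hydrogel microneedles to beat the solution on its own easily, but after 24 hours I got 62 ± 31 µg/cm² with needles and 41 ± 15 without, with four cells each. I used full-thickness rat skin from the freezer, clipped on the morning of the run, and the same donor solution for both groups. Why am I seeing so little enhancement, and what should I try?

My best bet is that your control is leaky. Melatonin crosses rat skin fairly readily, and freezing and clipping can weaken the barrier further. With four cells each and that scatter, though, your 1.5-fold difference could be no effect or a substantial one.

- Screen the skin by TEWL or resistance, since early drug in the controls would point to damage. Try fresh skin, or dermatomed pig skin for a tighter barrier.
- Check insertion with methylene blue, because loose rat skin dimples. Stretch it over firm backing and press at about 30 N for 30 seconds.
- Check that the needles finish swollen and embedded, as they can lift out under liquid even when weighted. If they lift, clamp a rigid open grid over a thin spacer that allows swelling.
- Extract the used arrays and skin, as both the gel and thick dermis can hold drug back.

Next time, use six cells per group, matched by animal, and sample at 1, 2, 4 and 8 hours too, when enhancement may be clearer.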